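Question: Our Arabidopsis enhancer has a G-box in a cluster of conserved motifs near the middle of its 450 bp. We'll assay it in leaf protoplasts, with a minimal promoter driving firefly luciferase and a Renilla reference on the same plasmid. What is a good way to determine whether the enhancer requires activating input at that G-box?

Best answer: Uneven transfection would be most people's first worry, and your Renilla reference takes care of it. The harder problem is isolating one member of an interacting group. A group can fare worse with a defective member than with that whole section missing, because the defect may hinder whatever remains.

If the proteins on your cluster interact that way, a mutated G-box could extinguish luciferase and look essential when the remainder could work without it. In a mouse enhancer, independent substitutions can all silence activity that survives regional deletion. The mechanism is uncertain, and for plants this is only a reason to check.

Compare the wild type with two distinct, same-length substitutions of the full G-box and two nested deletions of its neighborhood. Since your site is central, the deletions also alter spacing, so any loss from them is less clear-cut.

Active deletions beside silent substitutions call for another round. Reverse a 50–80 bp stretch containing the G-box, both intact and substituted, using more than one pair of breakpoints. If both versions work, local disruption becomes the favored reading. An active deletion might also have lost an activator and a repressor together. Before discounting the G-box, especially if reversal restores nothing, mutate each neighboring motif alone and with the G-box substitution. Higher or recovered luciferase would suggest that repressor.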